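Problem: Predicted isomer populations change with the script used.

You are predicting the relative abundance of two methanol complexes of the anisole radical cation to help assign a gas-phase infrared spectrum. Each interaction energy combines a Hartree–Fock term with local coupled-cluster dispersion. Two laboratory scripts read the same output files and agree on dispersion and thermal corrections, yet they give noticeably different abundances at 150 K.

Likely cause: One script reads quasi-restricted orbital (QRO) energies, while the other reads unrestricted Hartree–Fock (UHF) energies. At 150 K, shifting the isomer gap by 0.3 kcal/mol changes the ratio nearly threefold.

Fix: This scheme, HFLD, needs QROs only for dispersion. Calculate E_UHF(complex) − ΣE_UHF(fragments) with counterpoise correction, add the QRO dispersion, and recompute the populations. UHF is the better default even if it behaved badly in MP2.

Check: Inspect ⟨S²⟩ for the cation and both complexes. Consider restricted totals only for strong contamination, roughly 0.2 above 0.75, and verify the gap with DLPNO-CCSD(T).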